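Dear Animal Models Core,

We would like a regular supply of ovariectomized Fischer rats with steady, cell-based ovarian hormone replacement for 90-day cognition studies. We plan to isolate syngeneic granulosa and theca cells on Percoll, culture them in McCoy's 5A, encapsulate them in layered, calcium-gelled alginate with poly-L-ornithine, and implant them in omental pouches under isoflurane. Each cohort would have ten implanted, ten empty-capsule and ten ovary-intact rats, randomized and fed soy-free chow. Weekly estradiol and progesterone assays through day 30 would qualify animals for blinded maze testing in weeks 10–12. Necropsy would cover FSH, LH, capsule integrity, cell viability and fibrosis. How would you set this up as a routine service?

Let's start with what the capsules have to do: keep two cell types organized and secreting until at least day 84. Syngeneic cells make rejection a minor concern, the omentum offers a good blood supply, and soy-free chow removes a major source of estrogenic interference. Poly-L-ornithine can provoke fibrosis, but an outer alginate layer should limit that, and necropsy already checks for it.

Durability is harder to dismiss. This style of capsule was worked out largely for pancreatic islets, which barely divide and put little pressure on the surrounding gel. Granulosa and theca cells can proliferate, and we are placing them in an ovariectomized host whose high FSH and LH encourage growth. Meanwhile, calcium alginate gradually softens as its calcium exchanges with sodium in tissue fluid. We could therefore have a growing cell mass inside a weakening gel. The polyornithine coat adds strength, but may not preserve the layered arrangement for three months.

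Now we put that on the timeline. Hormone sampling ends on day 30, while maze testing runs from about day 64 to day 84. A graft could qualify, then break down before the rat enters the maze, and we would mistake lost replacement for a lack of cognitive benefit. Necropsy might reveal damaged capsules and high gonadotropins, but could not tell us whether failure came before or after testing. Empty capsules would also miss any damage driven by cell growth.

I am fairly sure that day 30 qualification is insufficient, though less sure how often these capsules would fail. We should set up the service with two changes. First, run one 90-day pilot comparing calcium with more tightly binding strontium as the gelling ion, and adopt a formulation only if it maintains both integrity and secretion. Second, continue hormone assays through week 12 in every cohort, qualifying implants on levels that span maze testing.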